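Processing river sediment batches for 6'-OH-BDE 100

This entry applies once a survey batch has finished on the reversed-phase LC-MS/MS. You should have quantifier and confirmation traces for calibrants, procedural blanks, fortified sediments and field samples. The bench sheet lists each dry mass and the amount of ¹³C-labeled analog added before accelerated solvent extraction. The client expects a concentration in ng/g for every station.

In these extracts, both native and labeled analyte partly become an unidentified, slightly earlier-eluting OH-pentaBDE. Extraction promotes this, so integrating the parent alone understates recovery and risks false negatives.

1. Overlay a fortified sediment and a calibrant to measure the product's offset, since calibrants show less conversion.
2. Find both labeled peaks in every injection, because matrix moves retention times.
3. Require labeled coelution and the confirmation transition for each native peak, since other isomers share these transitions. Inspect the product position even without a parent, and flag product-only detections.
4. Add parent and product areas within each channel, then divide the native sum by the labeled sum to get R. This essential step restores the converted signal, so apply it to calibrants and blanks too.
5. Calculate ng/g as [(R − b)/a] × ng of label/dry grams, where a and b are the slope and intercept of R against calibrant concentration ratio.
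6. Compare product shares between channels, because disagreement suggests unequal conversion, impurity or coelution.
7. Report recoveries from summed areas, because equal response is unverified and results may remain nearly twofold low.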